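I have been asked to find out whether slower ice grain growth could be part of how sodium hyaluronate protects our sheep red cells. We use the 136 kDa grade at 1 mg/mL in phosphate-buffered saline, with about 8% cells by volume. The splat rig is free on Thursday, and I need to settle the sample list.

My first thought is hyaluronate against saline, but that would mislead me. This polymer has no obvious effect alone, and neither do the cells, yet the mixture gives grains about 40% smaller. The comparison I need most is hyaluronate plus cells against saline plus cells.

So I'll make four groups: saline, hyaluronate, and each of those with 400 μL of washed cells added to 5 mL. Each gets three independent preparations. I also want a known inhibitor with and without cells, since I can't believe a negative unless I can see inhibition in both backgrounds.

I'll drop 6 μL from about 1.5 m onto a −78 °C slide, anneal for 20 minutes at −8 °C, and average the ten largest grains per field.

Perhaps the negatively charged cells push the like-charged polymer toward the ice, but these images won't tell me that, or whether smaller grains save cells. If the reduction appears mainly in the cell pair, I'll keep inhibition on our list and put cells in every follow-up assay.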